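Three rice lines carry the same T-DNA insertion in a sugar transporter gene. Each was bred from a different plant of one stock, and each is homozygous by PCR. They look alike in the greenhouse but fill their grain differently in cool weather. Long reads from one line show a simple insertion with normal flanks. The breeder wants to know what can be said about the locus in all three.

Sequence each line with long reads and assemble its locus separately. PCR bands arise from short stretches between primers, so chromosomes with and without a large adjacent duplication can give identical bands. A homozygous stock can therefore hold both, and each founder can pass on a different version, unnoticed in the greenhouse. It follows that one clean assembly describes one line.

Reads accumulate in proportion to copy number, so also divide windowed depth by the genome-wide median across several hundred kilobases on each side. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one.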